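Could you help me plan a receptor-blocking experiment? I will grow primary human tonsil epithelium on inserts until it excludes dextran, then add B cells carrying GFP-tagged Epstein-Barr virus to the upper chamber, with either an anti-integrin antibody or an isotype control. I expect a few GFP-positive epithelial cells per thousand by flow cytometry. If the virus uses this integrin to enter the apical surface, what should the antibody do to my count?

It should reduce entry into the sheet, but your flow count may not track that. In these cultures, rare positives can sit on top of a sealed monolayer. They are probably unpolarized, so a lower total need not identify an apical receptor.

First locate the positives in both arms. Stain nuclei, ZO-1 and CD45, and take confocal stacks from the membrane to above the highest cell. Exclude CD45-positive donor cells and outline the sheet with GFP hidden. In XZ and YZ views, score each positive as integrated if it shares its neighbors' junctional belt, or overlying if it sits above the belt with monolayer cells beneath. Keep ambiguous cells apart.

Don't discard the overlying group, since airway epithelia expel cells infected with rhinovirus or measles virus, and yours might do likewise. Check unexposed inserts for cells already on top, image earlier harvests and examine apical washes. Positives seen first within the sheet and later above it favor real entry.

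Compare the arms on integrated positives as a percentage of all integrated cells, and let those checks decide whether the overlying tally also counts as entry.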